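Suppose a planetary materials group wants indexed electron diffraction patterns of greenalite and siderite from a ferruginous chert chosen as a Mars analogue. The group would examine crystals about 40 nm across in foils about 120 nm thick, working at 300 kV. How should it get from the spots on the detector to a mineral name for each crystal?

Start with the beam path. An enclosed 40 nm crystal leaves about 80 nm of quartz, and both diffract. With mineral reciprocal-lattice vectors m and quartz vectors q, spots can occur at m, at q and, through double diffraction, at m + q. Indexing the first pattern risks fitting one lattice to all three sets.

Two sets require quartz reflections, so losing q also removes m + q and leaves m. Quartz reportedly does cease interfering at 200 or 300 kV while greenalite and siderite keep diffracting, although that need not hold for every chert.

It follows that you can expose until quartz fades, provided m survives. Test this with timed patterns of an expendable grain at constant tilt and flux. Its known reflections must persist, with no shifted or new spacings. Otherwise, eliminate q geometrically, using low-dose nanobeam diffraction on foil-spanning grains.

For greenalite, m must include the 7.2 Å basal spacing and roughly 23 Å superlattice, supported by X-ray spectroscopy of grains spanning a foil about 70 nm thick.

The group should therefore document the quartz, run the test and, on a pass, index the later patterns.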